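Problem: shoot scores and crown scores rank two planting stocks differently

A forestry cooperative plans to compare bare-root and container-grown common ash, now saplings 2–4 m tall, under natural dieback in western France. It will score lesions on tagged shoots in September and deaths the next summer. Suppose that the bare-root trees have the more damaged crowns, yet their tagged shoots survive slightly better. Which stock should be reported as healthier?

What to look for: Sort the records by leaves per shoot, and see whether the bare-root trees carry more of the shoots with over 20. Such shoots usually spring from the collar of a severely affected tree. In naturally infected common ash saplings they develop less leaf necrosis than other shoots and are much less often dead a season later, although the evidence is a small set of shoots not matched to the rest. A stock with many ruined, resprouting trees could therefore earn a flattering shoot average. A mere handful of these shoots would barely shift it.

Fix: Remove shoots above 20 leaves from the main comparison in both stocks, taking that number as a working cutoff. Recalculate mortality as dead shoots divided by living plus dead shoots, treating any girdled below the annual shoot as missing. State the exclusion, and give the removed shoots' share, necrosis and mortality for each stock.

Decision: Rank tree health on the crowns, which are unaffected by where a tag hangs. Report the container-grown stock as healthier, with the recalculated shoot figures alongside.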